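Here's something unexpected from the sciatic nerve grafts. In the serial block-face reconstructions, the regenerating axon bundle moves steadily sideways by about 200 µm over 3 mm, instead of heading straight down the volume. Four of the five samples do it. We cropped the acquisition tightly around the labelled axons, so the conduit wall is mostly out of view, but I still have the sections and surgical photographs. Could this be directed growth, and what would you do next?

It could be, but first rule out sectioning drift and tilted grafts. Block-face planes can match their neighbours yet drift a few hundred microns through a stack, possibly because the blade always pushes the same way. Your shift is also only about 4°, easily introduced during embedding. Either drift or a consistent mounting habit could explain four out of five.

Your sections should settle it. Image about ten per graft, evenly spaced and including the whole conduit wall, then measure the bundle's centre relative to the conduit's centre. Use a suture or other asymmetric feature to orient them. If the bundle keeps its position within the conduit, there is no sideways growth to explain. Compare the raw and aligned stacks next: drift appearing only after alignment calls for redoing the registration, while drift in both suggests tilt or instrument drift, correctable using the conduit axis. Suspect the instrument if the shifts all follow the blade direction.

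If the bundle really approaches the wall, check the surgical photographs for offset stumps or a bent conduit. Axons heading towards an off-centre distal stump would be the simplest biological explanation. I'd pursue another directional cue only if the shift follows a consistent anatomical direction beyond that, and test it with randomised conduit orientation and blinded measurements.

Next time, add a low-magnification overview including the wall every 100 µm or so. Also embed and image fluorescent beads spanning several sections (about 90 µm for 15 µm cuts), and solve for all plane offsets from their centres. A sphere's cross-sections share one lateral centre, so beads separate drift from real slant, which registering on axons cannot.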